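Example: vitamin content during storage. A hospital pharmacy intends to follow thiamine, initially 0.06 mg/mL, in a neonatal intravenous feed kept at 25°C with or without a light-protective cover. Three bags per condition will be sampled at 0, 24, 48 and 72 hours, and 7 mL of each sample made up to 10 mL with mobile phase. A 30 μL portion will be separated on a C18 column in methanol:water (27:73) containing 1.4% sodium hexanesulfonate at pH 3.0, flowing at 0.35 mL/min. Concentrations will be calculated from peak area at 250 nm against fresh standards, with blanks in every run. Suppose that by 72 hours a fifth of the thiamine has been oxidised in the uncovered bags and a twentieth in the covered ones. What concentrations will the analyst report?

The analyst will report about 0.048 mg/mL for the uncovered bags and 0.057 mg/mL for the covered bags at 72 hours, or 80% and 95% of the starting concentration. The injected solutions contain about 0.034 and 0.040 mg/mL, which are multiplied by 10/7 to correct for dilution.

Could oxidised thiamine be counted as intact, hiding the loss? Its products can absorb at 250 nm, but they would also have to leave the column with the parent vitamin. At pH 3.0 thiamine is a cation, retained by pairing with hexanesulfonate, so its retention depends on both charge and hydrophobicity. Oxidation changes these substantially: thiochrome has a fused three-ring structure, thiamine disulfide is a ring-opened dimer, and cleavage gives much smaller fragments. These should elute apart from thiamine, so there is little reason to expect them to inflate its peak.

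Peak area therefore follows the thiamine remaining. The difference of 0.009 mg/mL is well beyond the usual HPLC imprecision of a few per cent, and the cover's protection will be evident.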